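Large dark clumps can appear when viruses burst bacteria in a culture well, even if those bacteria cannot make the matrix that holds a biofilm together. Software that scores all dark objects calls them biofilm, hiding the mutant's defect. Whenever we recognise something by silhouette, we also collect whatever shares that silhouette. Now try another field.

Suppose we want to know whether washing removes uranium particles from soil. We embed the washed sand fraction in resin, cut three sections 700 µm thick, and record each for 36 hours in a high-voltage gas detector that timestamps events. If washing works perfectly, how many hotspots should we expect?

You may want to say zero, but our spots, like those clumps, have been named without testing their contents. A culture without matrix still scores, and so can a section without particles. Above roughly 100 µm thickness, surface air pockets can give faint hotspots, probably because charge accumulates and discharges. We might reject a wash that works.

The microbiologist can filter by size, but we need the clock. Neither spectra nor shifting the section will reliably separate pockets from grains. So split each spot's record into about 25 equal intervals. Air pockets tend to build over 4–10 hours and then flatten, while dust and electronic discharges tend to die away. Hold only the steady spots against the wash.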